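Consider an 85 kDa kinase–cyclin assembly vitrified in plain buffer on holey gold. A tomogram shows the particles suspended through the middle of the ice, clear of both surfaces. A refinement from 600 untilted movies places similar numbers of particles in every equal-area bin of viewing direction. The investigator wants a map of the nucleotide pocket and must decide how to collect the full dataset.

Each particle image is a projection, whose Fourier transform is a central plane perpendicular to the viewing direction. Reconstruction requires these planes to fill Fourier space.

Suppose every particle pressed the same face against the air–water interface. Their planes would coincide. Tilting by θ, with particles randomly rotated about the surface normal, would sweep the planes through latitudes from −θ to +θ. On a shell of radius k, that band has area 4πk² sin θ. Dividing by 4πk² gives a coverage of sin θ, or one half at 30°. This is why severe bias is best tackled in the sample, for example by trying 200 µM lysine-rich additive peptide before freezing.

That argument depends on particles sharing an orientation. These particles avoid the surfaces, and their measured directions are uniform. Their planes therefore already pass through every region of the shell at zero tilt.

The remaining limitation is noise, which averaging reduces roughly as 1/√N for N particles. Tilting would only lengthen the path through the ice. Keep the plain-buffer grid, collect a large untilted dataset and refine normally.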